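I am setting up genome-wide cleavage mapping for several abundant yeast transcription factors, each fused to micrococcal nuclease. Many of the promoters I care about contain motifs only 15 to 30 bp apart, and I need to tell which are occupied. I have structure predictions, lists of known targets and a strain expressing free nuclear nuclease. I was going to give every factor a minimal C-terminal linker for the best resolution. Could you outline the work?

The most important change is to build your first strains with the standard long linker. A minimal one moves the nuclease closer to the protein's end, which need not be anywhere near the motif. If that end is a floppy tail, you gain little. If a domain holds it away from DNA, you may lose the signal entirely.

**Construction.** Join each factor to mature MNase (residues 83–231) through the established linker of about 33 residues. Leave in the triple FLAG and the cloning residues, because they contribute reach.

**Choice of end.** Use your predictions to see what lies between each DNA-binding domain and both termini. If you need another cutting pattern, try the opposite terminus, which can turn one-sided cleavage into cleavage on both sides. Any short construct should have a long counterpart in the same experiment.

**Activity check.** Before crossing or modifying the strains, add calcium to permeabilised cells and run the DNA on a gel. Look for calcium-dependent smearing by about 2.5 minutes, with little in your free nuclease strain. Normal growth and an intact fusion are insufficient.

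**Timing.** Take a series from 10 to 60 seconds and keep the time at which known targets stand highest over background, probably 30–40 seconds. Digesting for minutes brings up background and sites with weak motifs.

**Scaling.** Multiply per-base fragment-end counts by genome size over mapped fragments. Treat the free nuclease data likewise and subtract them.

**Assignment.** Align strong, isolated motifs in the same direction and average their signal. Cuts can occupy one flank, both flanks, or additionally the middle of a bipartite motif, so peak count does not equal site count. Compare crowded promoters with this shape and mutate their motifs singly.

This advice rests on few factors, with intermediate lengths untested and the reach explanation unconfirmed. Short linkers sometimes work, and your paired strains would reveal whether they help.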